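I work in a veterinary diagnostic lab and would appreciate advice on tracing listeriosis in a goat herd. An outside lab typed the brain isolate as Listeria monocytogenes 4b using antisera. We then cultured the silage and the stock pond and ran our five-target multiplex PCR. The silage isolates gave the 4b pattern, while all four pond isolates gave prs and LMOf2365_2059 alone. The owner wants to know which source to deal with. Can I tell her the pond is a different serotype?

Please keep the pond under suspicion. Although the key assigns that pattern to 1/2b, 3b or 7, it also appears in sequence type 782, a clinically important 4b clone lacking LMOf2365_1900. Some 1/2a strains produce it too, having lost lmo0737 and gained LMOf2365_2059. Both groups occur in surface water, so your pond isolates could share the goat's serotype. Retesting the targets singly cannot settle this, because the missing genes are truly missing.

Log the four as "PCR profile IIb, serotype unconfirmed." Then sequence the pond, silage and brain isolates, and compare them by core-genome multilocus sequence typing with references of known serotype. Take the serotype from the clustering and disregard the software's PCR-serogroup field. Expect 1/2a in lineage II. Within lineage I, check the clone, since both true 1/2b and sequence type 782 fall there. The same analysis will show which source isolates are closest to the goat's.

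If you cannot sequence, request full O and H serology on the live pond cultures. A serotype match alone would not prove the source.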